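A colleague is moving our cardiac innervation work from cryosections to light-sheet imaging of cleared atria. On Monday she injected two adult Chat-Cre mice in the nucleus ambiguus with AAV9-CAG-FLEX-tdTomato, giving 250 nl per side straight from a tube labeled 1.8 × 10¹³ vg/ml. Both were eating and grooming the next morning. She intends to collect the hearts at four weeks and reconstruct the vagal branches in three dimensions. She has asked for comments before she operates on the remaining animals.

Dilute the virus tenfold and reduce the volume before injecting another mouse. AAV in the ventrolateral medulla has been reported to cause sudden toxicity after two to three weeks, which falls before her collection date. Normal grooming the next morning cannot show that the dose is tolerated. The first two mice received 4.5 × 10⁹ vector genomes (vg) per side, about fifteen times an amount sufficient for tracing in sections, so she should alert the veterinary staff and watch them closely.

For the next animals, I recommend this procedure.

1. Add 1 µl of stock to 9 µl of cold sterile PBS to obtain 1.8 × 10¹² vg/ml.
2. On the right side only, deliver 50 nl at each of three sites about 300 µm apart rostrocaudally, since cardiac neurons are scattered along the nucleus. Pause five minutes before each withdrawal.
3. Record the dose as titer (vg/ml) × volume (nl) × 10⁻⁶, here 2.7 × 10⁸ vg in total.
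4. Take a pilot group through all four weeks. Agree on humane endpoints first, and check weight, breathing and activity daily, particularly from week two.
5. Perfuse, then immunostain for tdTomato and for PGP9.5 to locate the ganglia.
6. Confirm that ChAT-positive ambiguus neurons express the reporter. Cre-negative controls should be blank, as should the dorsal motor nucleus of the vagus, which also supplies the heart.

A different microscope does nothing to change what the medulla tolerates, although it may change what she can see. The evidence for labeling at this dose is limited and comes from immunostained sections. She should therefore section some pilot atria, quench them with 0.1% Sudan Black, and compare them with the cleared samples. If only the sections show fibers, staining and imaging need work before she considers more virus. No safe threshold is known, so each new lot needs its own pilot.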